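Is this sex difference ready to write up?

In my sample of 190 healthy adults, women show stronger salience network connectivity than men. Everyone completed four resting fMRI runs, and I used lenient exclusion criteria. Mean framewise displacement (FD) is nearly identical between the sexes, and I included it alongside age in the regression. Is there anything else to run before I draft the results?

A quick write-up would claim that motion is ruled out, when you have shown only similar average displacement. Men and women might differ in movement's rhythm or persistence. Evidence for that is exploratory, so check your own traces.

Summarize each by its mean, median, standard deviation, skewness, log maximum, gamma-fit shape and log scale, and three Hurst indices (MATLAB's wfbmesti). With a maximal overlap wavelet decomposition, also calculate the fraction of variance within 0.01–0.08 Hz and the log ratio of fast (above 0.08 Hz) to slow (0.005–0.01 Hz) variance.

Average over runs, standardize over subjects and run principal component analysis, confirming the loadings in split halves. Test sex against both features and components.

Next, residualize connectivity on the first five components. If permutation-tested partial least squares still predicts those residuals from the features, keep adding components. Even one carrying little variance can differ between groups.

Present the sex effect with these covariates beside your current estimate. If it holds, it withstands measured motion, though respiration and global signal remain candidates. If it fades, you may also have removed real variance.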